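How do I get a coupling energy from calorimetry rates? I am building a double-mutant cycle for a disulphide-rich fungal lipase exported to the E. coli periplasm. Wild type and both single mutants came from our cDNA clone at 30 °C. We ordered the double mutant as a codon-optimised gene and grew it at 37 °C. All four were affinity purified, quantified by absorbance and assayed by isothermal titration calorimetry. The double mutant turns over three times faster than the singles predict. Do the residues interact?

**Best answer:** Your cycle cannot show that yet, because one corner was produced differently. The coupling factor is

Ω = (kcat of double × kcat of wild type)/(kcat of A × kcat of B),

and the energy is −RT ln Ω. Any bias in one corner passes straight into Ω. For a protein that folds with difficulty, recoding the gene or changing growth temperature may alone alter apparent kcat severalfold. Calorimetry offers no protection, since you still divide the rate by a concentration that includes poorly functioning molecules. Even resins that bind the active site can retain those.

Build the double mutant in your cDNA clone. Produce all four at a single temperature, picked for wild-type specific activity, with identical host, induction and purification. Repeat from fresh cultures, titrate active sites if a suitable reagent exists, and ask whether Ω departs from 1 by more than batch variation allows.

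Support for this concern comes from very little data, so your lipase may be less sensitive. You can find out by making wild type both ways. Until the corners match, describe the coupling as apparent and confounded with expression.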